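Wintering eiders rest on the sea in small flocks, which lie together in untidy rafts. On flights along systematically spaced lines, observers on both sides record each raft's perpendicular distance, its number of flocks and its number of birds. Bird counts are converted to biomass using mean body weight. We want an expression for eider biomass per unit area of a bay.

Drawing raft boundaries differently neither creates nor removes flocks or biomass. Start, then, from biomass density D. With lines of total length L placed independently of the birds, a distance band of width Δ covers 2ΔL. Its expected recorded biomass is 2ΔLDg(x), where g(x) is the fraction seen at distance x.

If observers put an average biomass m(x) into each raft, the number of rafts is about 2ΔLDg(x)/m(x). Splitting nearby rafts and merging remote ones raises m with distance, so raft counts fall even when g is constant. A detection function attributes that fall to g, with or without a size covariate, and inflates the estimate by the biomass-weighted mean of 1/p, where p is fitted detection probability.

Band totals do not contain m. So plot total biomass and total flocks by band, bootstrapping lines to judge flatness. If both are flat to w, summing bands gives the strip estimator ΣB/(2wL), with ΣB the biomass within w. Otherwise, shrink w or model detection flock by flock. Constant g need not equal one, so the result is a relative index.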